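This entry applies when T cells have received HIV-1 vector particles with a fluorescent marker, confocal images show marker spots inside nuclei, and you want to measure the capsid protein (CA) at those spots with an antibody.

Routine staining mimics uncoating because CPSF6 covers nuclear capsids. **SupT1 and primary CD4+ T cells need both PF74 and methanol**, although HeLa-derived cells need only one.

1. Pilot neither, each and both in every cell type, macrophages included, because requirements vary. Verify marker survival, CPSF6 removal and unchanged extranuclear CA.
2. Treat live cells with 15 µM PF74 for 2 hours at 37°C to displace CPSF6. Shorten this if testing allows, since the drug disturbs capsids.
3. Attach cells with PF74 present to limit rebinding, fix for 15 minutes in 4% formaldehyde, and wash.
4. Apply ice-cold methanol for 10 minutes, since displacement alone is insufficient. Wash, block and stain.
5. Segment on the marker in 3D so that unstained complexes count. Normalize to glass-bound virions in an identically stained DMSO control.
6. Compare nuclear spot counts against DMSO, since labs differ on whether PF74 eliminates spots.
7. Assess location, integrity and DNA exposure without PF74, which can dislodge complexes from speckles, open capsids and uncover DNA.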